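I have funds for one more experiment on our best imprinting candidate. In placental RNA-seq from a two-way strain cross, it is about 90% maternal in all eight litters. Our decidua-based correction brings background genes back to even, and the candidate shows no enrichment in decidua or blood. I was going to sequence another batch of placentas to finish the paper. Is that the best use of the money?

Spend it on measuring the gene's alleles in isolated trophoblast whose fetal genotype you have verified. More whole placentas would repeat the same ambiguity. Every dissection brings along maternal cells from the invasion boundary, and a gene concentrated there can look ordinary in bulk decidua, escape correction, and read maternal in every litter.

First consult existing spatial single-cell data to see which cells express it and which trophoblast type to collect. Finding it in trophoblast will not settle the matter. Claim imprinting only if the fetal cells themselves favor the maternal allele.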